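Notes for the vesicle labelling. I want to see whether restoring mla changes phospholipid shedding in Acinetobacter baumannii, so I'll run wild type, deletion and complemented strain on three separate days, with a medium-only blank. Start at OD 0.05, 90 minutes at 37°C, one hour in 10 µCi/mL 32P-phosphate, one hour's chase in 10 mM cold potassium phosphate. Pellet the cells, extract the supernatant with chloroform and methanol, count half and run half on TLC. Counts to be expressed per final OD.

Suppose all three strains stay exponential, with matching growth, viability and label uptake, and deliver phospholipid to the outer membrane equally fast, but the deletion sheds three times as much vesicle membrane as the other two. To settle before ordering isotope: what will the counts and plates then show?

The supernatant is extracted whole, so inner membrane from any lysed cells will be counted along with vesicle lipid. To create or hide a difference, though, lysis would have to be uneven between strains or large enough to swamp the vesicle signal. These are brief incubations of exponential cultures with matching growth and viability, which gives no reason to expect either. A little shared lysis would add similar counts to all three and pull the ratio down somewhat.

With equal uptake and delivery, the shed membrane should be about equally labelled in each strain, so counts will follow the amount shed. After blank subtraction, the deletion should give roughly three times the wild-type counts per OD, with the complemented strain back at wild-type level. Free phosphate stays mostly in the aqueous phase, and the blank covers carryover.

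The plates should show the same main spots in all strains, phosphatidylethanolamine and phosphatidylglycerol with some cardiolipin, roughly three times stronger in the deletion lane. The isotope can be ordered.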